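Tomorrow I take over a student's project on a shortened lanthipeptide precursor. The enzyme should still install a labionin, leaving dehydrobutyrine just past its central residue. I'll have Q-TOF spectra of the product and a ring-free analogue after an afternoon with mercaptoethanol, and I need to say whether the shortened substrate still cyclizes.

First I'll test closure independently, using iodoacetamide on a fresh aliquot, where +57.02 Da means free cysteine. Then I'll hydrolyze, derivatize and run LC-MS, because lanthionine plus dehydroalanine weighs the same as labionin.

The mercaptoethanol spectra can't settle this. In at least one scaffold, dehydrobutyrine at this ring position reacts under mild conditions while the linear version doesn't. Mine may too, so an adduct beside a blank control wouldn't prove failure. If I find labionin and no free cysteine, I'll record that the shortened substrate cyclizes.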